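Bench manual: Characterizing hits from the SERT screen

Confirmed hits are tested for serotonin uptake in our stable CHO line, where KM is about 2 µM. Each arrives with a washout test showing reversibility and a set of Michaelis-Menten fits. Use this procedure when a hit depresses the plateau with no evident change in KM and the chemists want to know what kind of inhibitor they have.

1. Label the hit "apparently noncompetitive" and note that its IC50 may drop severalfold at high substrate. KM intervals from weak uptake are often too wide to reveal a decrease.

2. Determine IC50 at 0.1, 2 and 10 µM serotonin in one session. This is the decisive step, because turnover builds up inward-facing SERT and strengthens inhibitors that prefer it.

3. Use linear uptake times and the saturation assay's preincubation, since earlier exposure to serotonin may alter the shift.

4. Divide the 0.1 µM result by the 10 µM result, including a confidence interval, to separate the mechanisms. Expect about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. A value near 3 suggests mixed binding.

5. Check consistency. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]), for the apparent resting and saturated constants. Treated KM over control KM should equal f + (1 − f)Kiu/Kic, where f is the fraction of Vmax left. An interval covering both this value and 1 settles nothing.

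6. Repeat for every hit, because typical shift sizes are poorly established.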